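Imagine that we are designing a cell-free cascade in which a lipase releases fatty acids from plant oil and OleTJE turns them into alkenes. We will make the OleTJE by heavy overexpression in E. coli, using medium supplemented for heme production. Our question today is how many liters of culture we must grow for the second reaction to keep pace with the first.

Ordinarily you would purify at once and budget by milligrams, but that counts enzyme with no heme. Despite the supplements, about half of your OleTJE lacks it. Instead, give the clarified lysate 0.02 mg hemin per mg total protein, wait 16 hours, and then purify. The product is active and about three quarters loaded, and each liter delivers roughly 1.5 times as much heme-bound enzyme. So treat the lysate, measure heme recovered per liter and activity per heme, and choose the culture volume that matches your lipase's rate.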